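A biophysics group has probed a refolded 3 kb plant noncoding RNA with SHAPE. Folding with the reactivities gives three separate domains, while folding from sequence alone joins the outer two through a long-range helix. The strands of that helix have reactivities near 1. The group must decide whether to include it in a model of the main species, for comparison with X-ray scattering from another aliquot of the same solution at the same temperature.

Begin with how the signal arises. Flexible nucleotides react more readily, and the measurement averages over molecules. If a helix forms in a fraction f of them and its strands are otherwise open, reactivity is approximately r = f × r(paired) + (1 − f) × r(open). A rarely formed helix therefore looks open.

Folding converts r into a pairing energy of 2.6 × ln(r + 1) − 0.8 kcal/mol. This crosses zero near r = 0.36 and reaches about +1 kcal/mol at r = 1. Accumulated along a helix, such penalties steer the prediction toward the majority conformation.

It follows that a functional pairing that is fleeting, or needs a missing protein, can vanish from the model. A search for such pairings should also take candidates from an unrestrained fold.

Here, however, the target is the main species in the very solution that was probed. Favoring the majority conformation is what the group needs. They should use the SHAPE-directed model, omit the reactive helix and proceed with the scattering comparison.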